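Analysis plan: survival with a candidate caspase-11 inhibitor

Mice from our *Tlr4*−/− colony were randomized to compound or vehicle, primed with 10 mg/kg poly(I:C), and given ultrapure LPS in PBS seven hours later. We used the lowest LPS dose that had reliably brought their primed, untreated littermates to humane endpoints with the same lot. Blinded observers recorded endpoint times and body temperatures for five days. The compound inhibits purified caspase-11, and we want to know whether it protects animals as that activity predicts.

We will compare the two arms directly at the dose already chosen.

Dose selection can undermine such a comparison when the animals express TLR4. Even after poly(I:C) priming, death from a moderate challenge can require both TLR4 and caspase-11, so blocking either gives protection. The dose must then be raised until primed *Tlr4*−/− mice also succumb. Here, every animal already lacks TLR4, and the dose was set in their littermates. Receptor blockade cannot explain a benefit, so no further titration is needed.

The primary outcome is time from challenge to humane endpoint or death, with survivors censored on day five. We will plot Kaplan–Meier curves, apply a two-sided log-rank test at the 0.05 level, and report final survival with 95% confidence intervals. Later deaths without additional survivors will be described as delay. Temperature is a secondary outcome.

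Protection, even if partial, will be read alongside the enzyme data as support for caspase-11 inhibition in vivo, although survival cannot exclude an additional downstream target such as gasdermin D.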